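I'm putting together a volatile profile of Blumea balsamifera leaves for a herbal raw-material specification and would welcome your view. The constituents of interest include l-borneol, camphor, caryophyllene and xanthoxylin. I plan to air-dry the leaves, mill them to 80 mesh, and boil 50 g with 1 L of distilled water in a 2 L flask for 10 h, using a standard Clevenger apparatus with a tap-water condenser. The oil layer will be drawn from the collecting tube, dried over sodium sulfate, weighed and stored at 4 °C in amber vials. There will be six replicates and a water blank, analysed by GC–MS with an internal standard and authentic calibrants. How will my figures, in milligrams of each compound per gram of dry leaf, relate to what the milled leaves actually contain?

A Clevenger apparatus measures what travels with steam, drains from the condenser and separates as a collectable oil. That works well for water-insoluble liquids such as caryophyllene, but your other three targets are solids at room temperature. Borneol melts at roughly 208 °C, camphor at roughly 175 °C and xanthoxylin at roughly 80 °C. Borneol is often a dominant volatile in this leaf, so there may be too little liquid oil to keep it dissolved, and it can crystallise in the tap-water condenser and collecting arm.

Borneol and camphor also dissolve in water at very roughly a gram per litre, which matters when 50 g of leaf yields only a few hundred milligrams of volatiles. Returning the distillate to the flask limits that loss without eliminating it. Xanthoxylin distils slowly and will partly remain in the flask or aqueous phase.

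Your figures will therefore underestimate the leaf contents, and unevenly. Borneol and xanthoxylin are likely to be substantially low, with camphor also affected, while caryophyllene will look too prominent in the profile. Calibrants and an internal standard added to the oil cannot correct for material never collected, and six replicates can agree closely while sharing the bias.

For true contents, extract the milled leaf directly with a solvent such as ethyl acetate, add the internal standard beforehand and check spike recoveries. If you retain distillation, rinse the glassware, extract the water and report the results as distillation yields.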